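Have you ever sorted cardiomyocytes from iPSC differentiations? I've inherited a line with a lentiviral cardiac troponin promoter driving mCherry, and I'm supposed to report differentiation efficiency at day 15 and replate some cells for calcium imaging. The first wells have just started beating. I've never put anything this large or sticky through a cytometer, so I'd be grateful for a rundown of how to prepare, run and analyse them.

I haven't handled cells myself, but these sort well if treated gently. Measure efficiency by troponin T staining of a fixed, unsorted aliquot, because lentiviral silencing can make mCherry undercount.

Dissociate with TrypLE for 10 to 15 minutes at 37°C, pipette gently and spin at 200 g. Resuspend in medium with DNase, add DAPI and strain at 100 µm.

Use a 100 or 130 µm nozzle at 20 psi or less, around 1,000 events per second. Gate scatter generously, then live singlets, setting mCherry against reporter-free cells.

Replate on Matrigel-coated glass at about 100,000 cells/cm² in RPMI/B27, with 10% serum and 10 µM Y-27632 overnight. Image with Fluo-4 after five to seven days. Practise on a spare well first, as digestion time matters most.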